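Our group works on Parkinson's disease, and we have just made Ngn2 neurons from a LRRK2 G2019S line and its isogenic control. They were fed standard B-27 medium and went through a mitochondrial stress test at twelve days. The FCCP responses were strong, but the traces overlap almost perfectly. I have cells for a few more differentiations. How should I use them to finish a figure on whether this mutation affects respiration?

Simply repeating the run could repeat a false negative. In presenilin-mutant neurons, antioxidant-rich feeding can hide a shortfall in spare capacity. Even there, labs do not all agree, and LRRK2 needs its own validation, so use your remaining cells to test the possibility.

Divide each genotype's wells between two media on day 5. The primary set gets 2% B-27 minus antioxidants, and the reference set gets complete B-27, with everything else identical. Refresh both every three days. Should the control neurons deteriorate, shorten the withdrawal equally for both genotypes.

Run plates at twelve and twenty days. The presenilin deficit can need twenty days with Ngn2 alone, compared with twelve when miR-9/9* and miR-124 are added, so keep going even if the early traces overlap again.

For each well, calculate (FCCP rate − final rate) / (last baseline rate − final rate), taking the final rate after rotenone and antimycin A. A mutant deficit confined to the primary set suggests vulnerability when antioxidant support is reduced, provided cell numbers and maturity match.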